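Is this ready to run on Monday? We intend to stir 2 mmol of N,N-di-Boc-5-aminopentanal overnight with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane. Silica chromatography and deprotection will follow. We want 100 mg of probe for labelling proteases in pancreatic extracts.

Check first whether your protection can outlast your catalyst. Groups designed to leave in acid may also leave with a Lewis acid, reopening whatever side reaction they were meant to block.

In your flask, losing one Boc would give an aldehyde that cyclises. That is only a possible mechanism, but this condensation does give 5% or less. You would have at most 0.1 mmol before deprotection, well short of your target.

So the plan needs changing, because double Boc protection does not rescue this aldehyde. Use 5-azidopentanal, which gives about 60–70% with your carbamate. Handle it in small, shielded batches, free of inorganic azide, and never distil it. Keep copper triflate in dichloromethane, which suits this phosphite, and allow 16 hours at room temperature without reductants. Replace the Boc removal with about 72 hours over polymer-supported triphenylphosphine in THF, with water present, and then filter.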